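**Interpreting negative colony assays**

Injecting long double-stranded RNA into HeLa cells is meant to reveal which sensors trigger cell death. Signalling from endosomes, the cell's uptake compartments, barely kills when tested alone. Yet it becomes lethal once a second sensor halts protein synthesis and a protective protein runs out. Separate tests understate its contribution.

Similarly, the fungus *Aspergillus fumigatus* makes much the same protein-linked sugars in minimal medium with or without its enzyme Och1. In a complex broth, only the strain with Och1 makes certain extra chains, probably because the broth induces the gene.

In both, a working component looks idle because the test lacks the circumstance that calls on it.

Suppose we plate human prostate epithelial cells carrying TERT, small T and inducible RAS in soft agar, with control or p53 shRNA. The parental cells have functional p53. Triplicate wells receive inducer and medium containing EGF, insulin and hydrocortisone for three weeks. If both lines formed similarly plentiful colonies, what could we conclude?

These cells would meet only one, generously supplied, environment, where a stress response might never be called on. Complete medium corresponds to the lone signal or the minimal medium, and p53 to the component wrongly dismissed. We could conclude only that knockdown adds little under this feeding regime. Here, though, supplying the missing circumstance means taking ingredients away.

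In equivalent mammary cells, continuous supplements can hide the effect of p53 loss, probably by relieving stress, and a three-day withdrawal reveals it. For prostate cells this is a suspicion, so check:

1. Wash both lines in supplement-free medium.
2. Plate with RAS inducer, omitting EGF, insulin and hydrocortisone from both agar layers and the overlay.
3. Restore all three on day 3.
4. Run continuously supplemented and uninduced wells alongside.
5. Count at three weeks. If feeding masked p53, withdrawal should suppress controls much more than knockdowns.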